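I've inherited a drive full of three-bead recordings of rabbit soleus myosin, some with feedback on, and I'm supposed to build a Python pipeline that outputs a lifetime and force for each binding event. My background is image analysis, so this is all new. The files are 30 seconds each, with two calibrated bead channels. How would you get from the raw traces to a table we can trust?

I'd detect events from the covariance between the beads. They jiggle together through the actin filament until myosin binds and suppresses that shared motion, so this is essentially one-dimensional segmentation.

- Recover the sampling rate, ATP concentration, molecule identity and feedback state first. Check whether the channels are in pN or nm, since force is stiffness times displacement from the trap center.
- Compute rolling covariance, starting with a 10 to 20 ms window. Fit two Gaussians to each file's histogram and flag poorly separated files.
- Apply hysteresis thresholding, then refine the edges with a changepoint fit.
- With feedback, brief covariance rises may split one attachment despite hysteresis, distorting lifetime and force. If your traces show this, merge across gaps only when they last under two windows and force doesn't return to baseline on the motor bead, whose force shifts while the other's stays steady.
- Only then drop events shorter than about two windows and flag those cut off by file boundaries.
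- Measure force from the original traces, relative to the nearby unbound baseline. Without feedback, sum both beads' force changes along a common axis. With feedback, use the settled change on the motor bead.
- Save file, molecule, start, lifetime, force, feedback state, duration cutoff, merge count and quality flags.

To earn that trust, run simulated traces with known events to measure misses and timing errors, count false detections in recordings without binding, and inspect about 100 overlays. Validate feedback files separately, because the loop changes the covariance. Inspect merges too, since the force test is unreliable near zero load or with slow feedback. SPASM, a published MATLAB tool, makes a useful independent comparison on the feedback-off files.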